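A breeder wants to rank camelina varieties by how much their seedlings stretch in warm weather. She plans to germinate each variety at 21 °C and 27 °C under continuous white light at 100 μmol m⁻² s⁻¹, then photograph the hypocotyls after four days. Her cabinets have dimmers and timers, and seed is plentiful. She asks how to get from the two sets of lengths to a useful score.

A hypocotyl's length reflects both promotion by warmth and restraint by light, and the two interact. Write mean length as L(T, I, S, D), for temperature, intensity, schedule and day length. The score is then R = 100 × [L(27, I, S, D)/L(21, I, S, D) − 1].

If light shortened both groups by the same factor, it would cancel and any setting would serve. In Columbia Arabidopsis it does not cancel. Without long nights, warmth from germination more than doubles length at an intensity of 10 but adds little at 100, where CRY1 masks it. Four cool days before four warm ones give over threefold length at 100. Short days allow roughly threefold length at 150 without pre-growth.

Genotype rankings also depend on conditions: cry1 outscores wild type in the masked regime but trails it in the dim and pre-grown regimes.

It follows that I, S and D must be selected together. The Arabidopsis values are narrowly supported and may not hold for camelina. She should try a reference variety at 10, 40 and 100, with both schedules and with short and long days, then rank varieties in one responsive regime, reporting its settings and the absolute lengths.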